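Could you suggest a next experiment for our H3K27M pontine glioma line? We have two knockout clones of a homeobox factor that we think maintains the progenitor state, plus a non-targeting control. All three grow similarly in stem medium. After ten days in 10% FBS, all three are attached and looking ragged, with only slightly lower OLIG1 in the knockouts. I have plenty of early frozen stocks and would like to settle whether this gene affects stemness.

Repeat the serum exposure, but make your main measurement at weeks four to five. At day ten you are seeing the attachment and decline that both genotypes share. Controls may rebuild floating spheres only after two to three weeks of increased death, which can turn a slight difference into an all-or-none one.

1. Thaw stocks with no serum history. Put one million dissociated cells into each uncoated T25 in DMEM/F-12 plus 10% FBS, omitting B27 and growth factors. Maintain stem-medium flasks alongside.
2. Keep the cultures however poor they look. Feeding is not optimized, but try half changes twice weekly, returning everything that floats, without splitting.
3. Photograph weekly, and fix the scoring day with a control pilot.
4. Average floating spheres over ten random fields, then multiply by flask area divided by field area. Do three independent runs.
5. At week ten, measure your factor, OLIG1 and FN1 in spheres and adherent cells separately. Adherent controls can switch the factor off, so pooling blurs the comparison.

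Confirm any defect with a guide-resistant copy. If controls stay sphere-free for months, the assay is uninformative for your line.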